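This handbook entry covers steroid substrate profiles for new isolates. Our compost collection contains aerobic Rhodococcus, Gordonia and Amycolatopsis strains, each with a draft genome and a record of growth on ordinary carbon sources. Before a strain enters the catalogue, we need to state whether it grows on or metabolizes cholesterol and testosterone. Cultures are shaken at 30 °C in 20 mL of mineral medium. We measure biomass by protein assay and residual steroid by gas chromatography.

Never enter a negative from a single way of supplying the steroid. A capable strain can appear inactive when it lacks a suitable carrier.

1. Plan three treatments for each strain on each steroid: no carrier, methyl-β-cyclodextrin and tyloxapol. Some pairs need one particular carrier, some accept either, and some need none. You may run one treatment first, provided that every negative receives the other two. Growth on plain cholesterol does not exempt testosterone, since neither greater solubility nor success on another steroid predicts the requirement.

2. Check carrier tolerance on a known carbon source, because inhibition would also look like a negative. Start from 0.5–1.5% cyclodextrin or 0.05–0.5% tyloxapol, and use 0.5–1 mM steroid in the test.

3. Prepare inoculated steroid-free flasks and uninoculated steroid flasks for every treatment. These account for background growth and for losses unrelated to the cells.

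4. Extract whole cultures so that solid and cell-bound steroid is recovered, and inspect chromatograms for metabolites. Calculate net growth as protein with steroid − protein without steroid. Calculate the fraction removed as 1 − (steroid in culture ÷ steroid in uninoculated control).

5. Repeat persistent negatives in all three treatments with a second substrate that the strain grows on. Removal sometimes requires both extra substrate and a carrier.

6. Test both steroids whatever the annotation says, since strains can use compounds for which no dedicated cluster is recognized. Leave questions about induction or enzymes until delivery has been varied.

7. Catalogue each positive, with its conditions, as growth on steroid alone, complete removal without demonstrated growth, or transformation to accumulating metabolites. The first requires net growth and removal together in unsupplemented medium. One reproducibly positive treatment establishes the ability. Otherwise, write "not detected under the conditions tried."

These precautions rest on a small number of strains, so we cannot predict how many negatives will change. Keep the results of all treatments to see how often it happens in our collection.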